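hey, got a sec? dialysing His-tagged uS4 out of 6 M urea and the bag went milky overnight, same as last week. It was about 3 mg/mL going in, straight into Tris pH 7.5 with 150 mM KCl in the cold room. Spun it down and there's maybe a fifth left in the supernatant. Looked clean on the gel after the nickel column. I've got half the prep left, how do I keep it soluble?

Your best bet is more salt and less protein. uS4 is a very basic RNA-binding protein that tends to aggregate when it refolds at 3 mg/mL in only 150 mM KCl. Your supernatant suggests that buffer holds about 0.6 mg/mL.

Here's what I'd do with the remaining half:

1. Check A260/A280 against the elution buffer. Around 0.6 is clean, while near 1 or above suggests RNA, which Coomassie won't show and which can coprecipitate with uS4. If it's high, rebind to nickel and wash with 1 M NaCl in 6 M urea.
2. Dilute to 0.3 to 0.5 mg/mL in fresh urea buffer containing 1 M KCl. Add 1 mM EDTA after the column, since leached nickel can aggregate His-tagged proteins.
3. Dialyse cold against 20 mM HEPES or Tris at pH 7.5, 1 M KCl and 6 mM mercaptoethanol. Step through 4, 2 and 1 M urea for about three hours each, then go urea-free overnight, with one more change in the morning.
4. Spin at 16,000 g for 15 minutes, measure the supernatant and snap-freeze small aliquots, still in high salt. At 0.5 mg/mL you have about 20 µM, so you may not need to concentrate it.

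Before committing everything, dialyse 100 µL portions overnight at 0.5 mg/mL against 150 mM and 1 M KCl, plus an undiluted portion against 1 M. Comparing soluble recovery will tell you whether salt, concentration or both matter, and the rest can wait frozen.

If they all cloud, add 0.5 M arginine during urea removal and dialyse it out afterwards, or refold on the nickel column with a falling urea gradient in high salt. For 30S reconstitution, remember to count the stock's KCl towards the usual 330 mM final.

And keep that pellet. It should redissolve in 6 M guanidine hydrochloride with reducing agent, so you can exchange it into urea and try again.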